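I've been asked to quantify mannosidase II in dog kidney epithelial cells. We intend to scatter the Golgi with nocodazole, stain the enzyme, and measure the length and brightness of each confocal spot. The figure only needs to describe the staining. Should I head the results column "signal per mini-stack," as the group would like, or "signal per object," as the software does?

One spot can hold two stacks. Nocodazole can leave such pairs in cultured endothelial cells, so counting spots undercounts stacks and inflates the signal in each. In my kidney cells that's only a risk. Labs' results differ and the paired fraction is unsettled, so I can't borrow a correction. To claim per-stack values, I'd check my own length-versus-intensity plot for a doubled population, confirm any pairs at higher resolution, and then try dividing total signal by estimated stack number. This figure doesn't need that, so I'll write "signal per object."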